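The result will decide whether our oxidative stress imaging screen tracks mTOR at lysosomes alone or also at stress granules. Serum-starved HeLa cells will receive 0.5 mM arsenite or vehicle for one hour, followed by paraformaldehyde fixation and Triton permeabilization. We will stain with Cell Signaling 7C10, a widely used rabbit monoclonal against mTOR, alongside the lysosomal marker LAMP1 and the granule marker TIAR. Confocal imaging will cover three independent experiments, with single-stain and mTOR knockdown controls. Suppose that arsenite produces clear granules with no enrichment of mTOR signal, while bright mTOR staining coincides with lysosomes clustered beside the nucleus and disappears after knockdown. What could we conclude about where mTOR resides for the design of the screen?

The lysosomal signal is convincing, since it follows LAMP1 and disappears after knockdown. Single stains cover bleed-through, and although perinuclear crowding blurs individual organelles, a resolution near 250 nm is adequate to distinguish most granules of one or two microns from that cluster. Clear TIAR granules also show that the arsenite worked.

Could a granule pool simply be too faint? If granules occupy about 2% of the cytoplasm and hold 10% of the nonlysosomal mTOR, they would be roughly five times brighter than their surroundings. Even 4% would give twofold contrast. Bright lysosomes might obscure their immediate neighbors, but we should see a substantial pool elsewhere, provided that the antibody labels mTOR equally well in both places.

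That proviso is untested. A monoclonal reads one epitope, and mTOR in a granule could have different partners covering it. An IgG is also 10 to 15 nm across and must enter a dense protein and RNA network crosslinked by paraformaldehyde, which Triton does little to open. If labeling there fell to a fifth, our fivefold enrichment would look exactly like the surrounding cytoplasm, while mTOR on the exposed lysosomal surface would stay bright. We do not know the actual loss, but it need not be extreme to hide a pool worth screening.

Knockdown cannot settle this, because it shows only that the signal we see is mTOR. A hidden pool gives no signal before or after knockdown, and three repeats would reproduce the same blind spot.

So we could confidently conclude that mTOR is at lysosomes, but only that 7C10 detects no enrichment in granules under these conditions. I consider a false negative a serious risk, though far from certain. Before restricting the screen, we should repeat the arsenite comparison with a knockdown-validated antibody against a distant mTOR region and with fluorescently tagged mTOR near endogenous levels. The granule channel stays in until both agree that there is nothing there to track.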